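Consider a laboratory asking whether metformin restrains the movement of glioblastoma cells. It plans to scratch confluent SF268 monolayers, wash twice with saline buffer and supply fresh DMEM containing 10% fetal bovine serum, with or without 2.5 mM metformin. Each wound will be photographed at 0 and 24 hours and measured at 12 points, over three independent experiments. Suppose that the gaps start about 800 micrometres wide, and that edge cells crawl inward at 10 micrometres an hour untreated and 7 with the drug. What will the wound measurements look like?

I start with the geometry. Two edges advance, so over 24 hours the untreated gap loses 2 × 10 × 24 = 480 micrometres and the treated gap loses 336. Neither closes, so the endpoint preserves the difference.

What else differs between the groups? Washing, serum and scratch injury are shared, but cell division need not cancel, because 10% serum supports growth and millimolar metformin can slow it. Could that account for the result? With a doubling time of roughly a day or two, and confluent cells dividing more slowly, I expect division mainly to replenish the sheet behind the advancing edge. To create a false effect, it would have to supply the whole 144 micrometre difference, yet the stated crawling speeds already supply that. Any extra push from division would probably widen a real difference somewhat. A division-blocked comparison would help apportion it, but would not change the expected direction.

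I therefore expect both wounds to be open at 24 hours, at about 320 micrometres untreated and 464 with metformin. That is roughly 60% versus 42% closure, or 30% less closure with the drug, which should be readily measurable and here reflects slower movement.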